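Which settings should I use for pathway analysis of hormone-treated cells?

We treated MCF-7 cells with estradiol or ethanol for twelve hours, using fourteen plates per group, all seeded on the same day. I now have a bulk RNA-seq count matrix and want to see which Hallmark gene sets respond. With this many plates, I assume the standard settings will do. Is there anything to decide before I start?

Your counts combine random read sampling with true plate-to-plate variation, giving variance μ + αμ² for mean μ and dispersion α. Plates seeded together can have tiny α, so relative noise keeps shrinking as counts rise. Abundant changed genes then get enormous signal-to-noise scores in gene-set enrichment analysis (GSEA). Those vanish under the standard phenotype permutation, making sets that happen to include them falsely significant, fourteen plates notwithstanding.

Get α from edgeR using your raw matrix. Next, apply median-of-ratios normalization, compute (μ1 − μ2)/(σ1 + σ2) per gene, and boxplot the results by increasing count, 1,000 genes at a time.

Do you see a funnel that keeps opening past a few tens of reads? If so, feed all expressed genes and their signed scores to GSEAPreranked, which permutes gene sets, and pick "classic" so only ranks matter. With no funnel and α generally above 0.1, your original plan is reasonable.

Preranking has its own weakness, because co-expressed genes make its p-values too small. Run camera on anything you intend to publish.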